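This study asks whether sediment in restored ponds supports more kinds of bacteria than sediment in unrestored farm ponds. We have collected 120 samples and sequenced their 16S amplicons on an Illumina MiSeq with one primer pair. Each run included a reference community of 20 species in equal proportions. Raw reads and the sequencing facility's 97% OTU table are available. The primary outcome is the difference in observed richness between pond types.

Processing will exclude PhiX and other non-16S reads ahead of clustering and chimera detection. OTUs must have at least three reads overall and, provisionally, 0.005% of all reads.

We will not increase this threshold to bring the reference down to 20 OTUs. The reference has no rare members, so it cannot reveal the damage a severe threshold does to sediment communities.

An analyst blind to pond type will tabulate retained OTUs for every library at 0.001%, 0.0025%, 0.005%, 0.01% and 0.02%. With 120 equally deep samples, the default requires an OTU unique to one sample to reach 0.6% there. We will lower it if credible, locally abundant OTUs disappear.

The reference will serve to diagnose processing faults. We will verify its members and inspect additional sequences for chimeric segments and matches to pond libraries. A persisting several-fold excess will trigger a contamination review and reprocessing with another pipeline, such as UPARSE or mothur. Uclust is excluded because it can greatly inflate richness.

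Pond types will be compared after rarefaction at every threshold, with richness interpreted comparatively.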